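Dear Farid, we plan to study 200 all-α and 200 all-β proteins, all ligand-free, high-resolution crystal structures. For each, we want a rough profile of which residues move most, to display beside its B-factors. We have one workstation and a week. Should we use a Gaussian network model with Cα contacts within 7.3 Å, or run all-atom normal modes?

Dear Lena, one fixed contact radius across two fold classes does recall a known difficulty. At such distances, mean degree and clustering overlap between the classes, probably because both acquire triangles, and separating them takes a narrow window near 5.5 Å.

That matters when the result depends on a contrast between helical and sheet networks. You want mobility along each chain, which depends largely on how tightly each residue is packed. A radius around 7 Å captures the first shell of neighbours and is the established choice for this model.

Take the Gaussian network at 7.3 Å. Build each connectivity matrix, calculate its pseudoinverse, and plot the diagonal, scaled to the B-factors.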